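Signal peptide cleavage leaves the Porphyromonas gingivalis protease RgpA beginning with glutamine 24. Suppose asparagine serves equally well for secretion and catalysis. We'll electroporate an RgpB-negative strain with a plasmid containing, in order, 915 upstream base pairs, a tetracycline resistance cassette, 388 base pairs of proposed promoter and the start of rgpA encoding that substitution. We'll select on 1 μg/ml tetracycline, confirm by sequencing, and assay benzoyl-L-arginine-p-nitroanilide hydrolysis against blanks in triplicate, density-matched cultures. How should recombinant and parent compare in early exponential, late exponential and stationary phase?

With RgpB absent, your substrate essentially reports RgpA, since Kgp cleaves after lysine. Asparagine prevents formation of the N-terminal pyroglutamate, but you are supposing that secretion and catalysis tolerate this, and residue 24 leaves with the propeptide anyway. A difference would therefore have to come from expression or handling.

The cassette could alter transcription through read-through or by displacing regulatory DNA. However, you retain 388 base pairs ahead of the gene, which should accommodate a typical bacterial promoter and its nearby control sites. A substantial change would need an important distant element or strong read-through relative to an already highly expressed gene. Neither seems likely, although a cassette-only strain retaining glutamine would resolve any difference you did find.

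Tetracycline also does more than select: it chelates metals, can inhibit gingipains and might slow even resistant cells. But 1 μg/ml is only about 2 μM, falling to roughly 0.2 μM with a tenfold assay dilution. That is too little to deplete the calcium in a normal assay buffer and unlikely to inhibit appreciably. Growing both assay cultures without it removes the asymmetry. The medium, reducing agent and substrate solvent act on the same mature enzyme in both strains, so their effects should cancel.

Expect recombinant and RgpB-negative parent to have approximately equal activity in early exponential, late exponential and stationary phase. Absolute activity and the share released into the medium may change with growth, so compare the same fraction, preferably whole culture, but the two strains should track together.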